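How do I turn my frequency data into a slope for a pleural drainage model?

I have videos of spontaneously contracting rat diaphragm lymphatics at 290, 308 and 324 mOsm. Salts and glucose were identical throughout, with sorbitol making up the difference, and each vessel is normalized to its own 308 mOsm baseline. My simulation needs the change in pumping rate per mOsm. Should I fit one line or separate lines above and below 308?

Best answer: Either fit would mix osmolarity with sorbitol dose. Even at constant osmolarity, sorbitol slows these vessels by roughly a fifth at 16.5 mM and half at 33 mM, which normalization cannot undo.

Collect new data before fitting. First confirm that your glucose level does not depress frequency relative to about 5 mM. Then combine 16.5 mM glucose with 1, 16.5 or 33 mM mannitol, validating the middle solution against equally osmolar, non-suppressive glucose-only buffer. Equilibrate in that buffer too, because mannitol gives you only about 20 reliable minutes, baseline included.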